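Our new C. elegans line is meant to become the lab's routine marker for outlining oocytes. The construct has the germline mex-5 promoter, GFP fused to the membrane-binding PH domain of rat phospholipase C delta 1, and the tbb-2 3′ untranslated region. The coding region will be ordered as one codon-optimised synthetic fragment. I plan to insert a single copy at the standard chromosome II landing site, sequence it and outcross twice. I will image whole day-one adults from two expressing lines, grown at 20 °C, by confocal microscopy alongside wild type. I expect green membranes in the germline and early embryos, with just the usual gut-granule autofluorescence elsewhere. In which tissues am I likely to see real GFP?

For this pattern to appear, I need transcription confined to the germline, a message that is translated there, and a protein that reaches the membrane.

The tbb-2 3′ UTR is permissive, so it won't restrict expression to oocytes or suppress any somatic transcript. Specificity therefore rests on the mex-5 promoter, which should give signal from the distal gonad onwards. The PH domain binds PI(4,5)P₂, a plasma membrane lipid in worms as in rats, so its origin doesn't trouble me.

Could the surroundings override the promoter? A single sequenced copy removes the concern about rearranged arrays, and the standard chromosome II site supports germline expression. The synthetic coding region is the least tested part, since recoding could create a cryptic regulatory element that both lines would share. However, somatic fluorescence would require both transcription and an intact GFP reading frame, and nothing here points to such an element. Imaging whole adults beside wild type would already expose it, including separating intestinal membrane signal from gut granules.

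Silencing is a more plausible problem for foreign sequence, but it would remove signal without relocating it, and I am imaging lines that express.

Could protein travel beyond the germline? It has no secretion signal, so I don't expect uptake by neighbouring tissues. The sheath lies so close to the oocytes that it may look outlined, and any GFP retained in sperm could make the spermatheca look positive. Embryos will inherit protein and message, so their somatic cells should also be labelled at first. That supply should be largely gone long before adulthood.

I expect real GFP on membranes throughout the germline, including oocytes, and in early embryos, possibly with weak signal in sperm. I don't expect it in adult somatic tissues, and I would build and image the lines as planned.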